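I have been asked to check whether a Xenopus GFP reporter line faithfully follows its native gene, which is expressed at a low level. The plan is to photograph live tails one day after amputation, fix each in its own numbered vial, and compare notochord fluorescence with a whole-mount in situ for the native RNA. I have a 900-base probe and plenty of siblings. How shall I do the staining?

Only one of my two readouts needs anything to soak into the specimen. When molecules must work their way into compact material, the interior gets underreported. I remember that protein aggregated on beads gives fewer identifications with a cool overnight digest than with a hot, rapid protocol, possibly because the enzyme cannot get at all of it.

In my tails, GFP is made inside the notochord, whereas the probe must come from outside, and after a day the cut end will have skinned over. Any mismatch from this will run one way: green notochord, no stain. I might reject a perfectly faithful line.

So I will develop the method on day-old stumps from the siblings. Freshly cut tails can show that the probe works, but they stain under conditions that fail once the wound closes. I will digest with proteinase K for 15 minutes, choosing a concentration that spares the wound epithelium, use 10-minute washes in PBS/0.2% Tween, and develop for about 24 hours in BM Purple with levamisole beside a sense control. If a green notochord still stays blank, I will hybridize sections from siblings before blaming the reporter.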